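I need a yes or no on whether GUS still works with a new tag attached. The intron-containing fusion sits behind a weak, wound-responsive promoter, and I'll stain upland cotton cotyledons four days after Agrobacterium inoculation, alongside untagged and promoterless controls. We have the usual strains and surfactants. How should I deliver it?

Bacterial GUS would be most people's concern, but your intron excludes it. More interesting is that delivery can provoke cells into activating a promoter like yours. That misleads when the amount of expression is taken as normal behaviour. In cotton, both LBA4404 and Silwet L-77 increase wound-responsive transcription, which is why regulation studies settle for EHA105 with 0.01% Tween 20.

You are asking only whether the enzyme works. Infection may well increase its production, but extra copies of a dead enzyme won't turn tissue blue.

So make the normal choice for limited signal, LBA4404, which gives roughly ten times the activity of GV3101 and four times that of EHA105 in these cotyledons. Inoculate all three constructs at an OD600 of 0.8–1.0 and stain as planned.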